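# Crossing the beads to identify a DNA-binding factor

## The mutant control catches the factor too

The usual way to identify a gel-shift activity is to split an extract between wild-type and mutant DNA beads and compare the eluates by mass spectrometry. With Elba, a three-subunit factor from fly embryos, this yields too many proteins for the factor to stand out, even after prefractionation. A little of the activity also elutes from the mutant beads, so discarding every protein found in the control risks discarding the answer.

Suspect this problem whenever a DNA pull-down gives a long list without clear leaders, or the control eluate shifts your probe.

## Move each supernatant to the opposite beads

Wild-type beads remove much of the factor from solution, while mutant beads leave most of it behind. Crossing the supernatants therefore leaves little factor to leak into the final control.

1. Bring prefractionated extract to 0.15 M KCl, add 15 µg/mL poly(dI-dC), and split it equally.
2. Incubate the experimental half with **mutant** beads and the control half with **wild-type** beads. Use about 60 µL of beads per 6 mL, loading successive 1 mL portions for an hour each. Keep the **supernatants** from both halves.
3. Incubate the experimental supernatant with **fresh wild-type** beads and the control supernatant with **fresh mutant** beads, about 33 µL each.
4. Wash with increasing salt and elute with 1 M KCl. Confirm by gel shift that the wild-type eluate is active and the control has little or no activity.

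Crossing is workable, but it is not known to beat a single pass on the same extract. Its shorter protein lists possibly arise because the first beads remove sticky proteins, although richer input on fewer beads could also explain the gain.

## Rank candidates and test them together

Subtract the proteins found in the control and rank the rest by spectral count. For this factor, well over a hundred remain, but the true subunits come out on top.

Test the leaders together as well as singly. This factor binds DNA only with all three subunits present, so every single protein and pair looks negative. Confirm the identification by oligonucleotide competition and antibody supershift of the native complex.

## Pilot the cross on your extract

Success is established for this one prefractionated factor, so run a small pilot for other factors or crude extracts. Use equal bead volumes in both rounds, elute the first-round beads too as your single-pass comparison, and examine all four eluates by gel shift and silver stain.

Scale up crossing if it lowers background or control activity while retaining most wild-type activity. Otherwise, keep the single pass.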